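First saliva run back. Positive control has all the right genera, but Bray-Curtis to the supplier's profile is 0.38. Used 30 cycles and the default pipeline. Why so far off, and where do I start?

My best bet is incomplete lysis if your control was whole cells, though a mismatch between your table and the supplier's can produce the same distance. A value of 0.38 is worth investigating, and 30 cycles alone is unlikely to explain it. Start by listing observed divided by expected abundance for each genus, then look for these patterns.

1. If Gram-positives such as Listeria, Staphylococcus and Enterococcus are low while Gram-negatives are high, suspect lysis. Use beating with 0.1 mm beads, starting around three 60 second bursts at 6 m/s with cooling between them. Skip this if your control was purified DNA.

2. If the ratios look too good for that distance, check the comparison. Both profiles should be genus-level proportions, using the supplier's 16S-adjusted values with any yeasts excluded. Look for reads split between names, such as Lactobacillus and Limosilactobacillus, or left at family level.

3. If just one or two genera are very low, check processing and primer mismatches. Find where reads are lost, confirm primers were trimmed, and leave at least 20 bases of overlap after truncation. Heavy losses at merging or chimera removal often need only a reanalysis.

4. If the skew follows GC content, or chimeras remain plentiful, suspect PCR. Try 25 cycles with about 10 ng of template, which is usually enough for saliva.

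Do the computer checks first. If they don't settle it, sequence the supplier's matching DNA standard and your existing extract at both 25 and 30 cycles, plus a harder-beaten extraction and a blank. A good DNA standard with a poor cell control usually points to extraction, while both being off points to PCR or analysis. If only the cells stay wrong despite harder beating, try a fresh vial alongside another supplier's cell mock. Some products miss their label even with sound extraction (ATCC's 20-strain mix can run severalfold high in Bacillus), so if the second mock reads well, judge your method on that.

You won't reach zero, and roughly 0.1 to 0.2 with tight replicates is a reasonable working target. Hold off extracting the remaining saliva until this is settled, because changing lysis means re-extracting the first batch to keep it comparable.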